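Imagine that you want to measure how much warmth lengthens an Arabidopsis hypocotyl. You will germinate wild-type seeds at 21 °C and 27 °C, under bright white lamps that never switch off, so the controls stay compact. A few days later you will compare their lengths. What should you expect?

You will see very little difference. The light that keeps your controls short also suppresses the warm response, largely through the photoreceptor CRY1. Bright long days give a weak response too.

In continuous light, you can recover it by dimming to 10 μmol m⁻² s⁻¹, or by giving four cool days first at 100. Eight-hour days work from germination even under bright lamps. Intensity, timing and day length thus act together, and mutant predictions don't transfer between setups. Pilot wild type on your intended schedule, bright and dim, and choose conditions where it responds strongly.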